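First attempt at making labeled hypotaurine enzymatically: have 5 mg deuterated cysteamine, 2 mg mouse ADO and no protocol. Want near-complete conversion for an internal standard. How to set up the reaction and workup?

Aim for about 10 mM substrate in 5 mL, and rehearse at 100 µL with unlabeled cysteamine first.

- Use 50 mM ammonium bicarbonate near pH 8, 1 mg ADO, 20 µM fresh ferrous iron, 0.5 mM ascorbate and 0.1 mg/mL catalase.
- Rehearse with and without 55% (v/v) glycerol, keeping it if conversion improves. It speeds mouse ADO severalfold, especially as cysteamine runs low, apparently by favoring productive binding.
- Shake at 25 °C in a capped 50 mL flask, since dissolved oxygen alone is insufficient.
- Check hourly by LC-MS or OPA HPLC, with glycerol-matched standards. If conversion stalls, add the remaining ADO, plus TCEP equimolar to any cystamine.
- Remove protein with a rinsed 10 kDa filter and lyophilize. Glycerol will not lyophilize, so if using it, dilute fivefold, filter and go straight to Dowex.
- For cleaner material, load onto acid-form Dowex 50, wash taurine and glycerol through briefly with water, elute with 2 M ammonia and dry. Keep all fractions.

Store aliquots at −80 °C. Calibrate against authentic hypotaurine, and check for unlabeled product and labeled taurine.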